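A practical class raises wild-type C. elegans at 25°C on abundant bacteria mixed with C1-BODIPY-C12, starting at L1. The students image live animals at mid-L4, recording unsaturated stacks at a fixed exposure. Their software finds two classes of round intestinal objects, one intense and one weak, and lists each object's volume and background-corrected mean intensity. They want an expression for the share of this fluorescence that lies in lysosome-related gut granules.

A hasty calculation would call every object a fat droplet because the dye is a fatty acid analogue, and would miss the granules altogether. The proper expression follows from where the label accumulates.

Ingested dye reaches both gut granules and lipid droplets, and their relative prominence depends on stage. In newly formed daf-2 dauers, droplets account for most bright objects, an assignment tested by its persistence in granule-deficient glo-4 mutants. These students have well-fed L4 larvae, however. The ordinary relationship therefore holds, with granules labelled strongly and droplets weakly.

An object of volume V and corrected mean intensity I contributes a signal of V × I. Signals add, so let B be the sum of V × I over the intense class and W the corresponding sum over the weak class. Assigning the intense class to granules gives an estimated granule share of B / (B + W).

The students can calculate this for each worm and average across animals. The result describes how the fluorescence is distributed and does not measure fat mass.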